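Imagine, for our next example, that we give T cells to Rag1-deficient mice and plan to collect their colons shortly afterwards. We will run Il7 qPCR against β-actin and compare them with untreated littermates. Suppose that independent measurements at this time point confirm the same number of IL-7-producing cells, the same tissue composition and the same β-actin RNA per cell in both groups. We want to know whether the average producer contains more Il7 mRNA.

You may remember that this model can mislead us. A couple of months after transfer, the colon wall is thinner, reporter light is down and Il7/β-actin is somewhat up. Labs don't all see the same thing, so in that setting you check both readouts in the same animals and measure the epithelium. The difficulty is that cell numbers, cell mixture or the reference might have moved along with the gene.

Now look at what we were given. Producer number is the same, composition is the same, and so is the reference RNA. With those fixed, the ratio follows average Il7 mRNA per producer, which is exactly our question.

So do the ordinary calculation. For each mouse, subtract the β-actin Ct from the Il7 Ct. Subtract the control group's mean difference to get ΔΔCt. With amplification efficiencies near 100%, the fold change is 2^(−ΔΔCt). Compare the groups on their ΔCt values, with the mouse as the unit, and report the fold change as the change in average Il7 mRNA per producer cell.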